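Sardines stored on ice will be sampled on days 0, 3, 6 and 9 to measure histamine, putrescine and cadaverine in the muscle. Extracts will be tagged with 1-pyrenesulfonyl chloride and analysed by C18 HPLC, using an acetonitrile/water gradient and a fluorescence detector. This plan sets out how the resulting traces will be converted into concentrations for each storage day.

The natural first move is to pick three peaks from a mixed standard. However, five may appear, because each diamine gives one while fully tagged histamine can give three scattered excimer peaks of identical mass. Choosing one loses signal and risks bias.

As documentation is slight, we will map histamine separately against a reagent blank, retaining excimer peaks anywhere in the trace that increase with concentration. The latest, just beyond cadaverine, must reach a resolution of 1.5 to avoid inflating that amine. All retained areas will be summed for both calibrants and sardines.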